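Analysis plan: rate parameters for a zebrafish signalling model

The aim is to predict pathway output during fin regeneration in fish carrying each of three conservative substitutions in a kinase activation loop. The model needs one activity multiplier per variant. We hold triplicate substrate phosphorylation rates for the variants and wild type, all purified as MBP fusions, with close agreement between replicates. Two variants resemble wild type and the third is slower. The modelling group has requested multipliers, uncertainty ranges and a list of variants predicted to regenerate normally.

The existing ratios describe MBP fusions, whereas the model concerns the native enzyme. Dividing by wild type cancels a tag's influence only if that influence is the same for both proteins. A variant that works with MBP can be nearly inactive with GST while wild type works with either. Tight replicates would then lend false precision to a wrong prediction, so the main task is to test each multiplier across constructs.

First, express all variants, wild type and a kinase-dead reference with both partners at the same time. Repeat the purifications independently.

Second, release and separate the tag from some of each batch. Keep track of its origin, since cleavage may not undo differences established during expression.

Third, collect substrate phosphorylation and autophosphorylation rates side by side. Match kinase by moles, since the fusions differ in mass, and stay within the linear range.

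Fourth, calculate the multiplier within each format as (variant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate), keeping the two reactions separate.

Fifth, compare the spread between formats with the spread between batches. Where formats agree, supply a common substrate multiplier and its uncertainty. Where they disagree, do not average them. Run the model with each value, mark any prediction that changes as unresolved, and examine that variant's stability, aggregation and loop phosphorylation. Any value still based on MBP alone must be labelled with that tag and treated as provisional.

Sixth, test the predictions in null fish expressing each variant from the native promoter, with a wild-type rescue at similar protein abundance. A failure to regenerate could reflect regulation as well as catalysis.

Little is known about how often tags alter such results or which best represents the native kinase. The range across formats is therefore a sensitivity check, and it may not contain the value in the animal.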